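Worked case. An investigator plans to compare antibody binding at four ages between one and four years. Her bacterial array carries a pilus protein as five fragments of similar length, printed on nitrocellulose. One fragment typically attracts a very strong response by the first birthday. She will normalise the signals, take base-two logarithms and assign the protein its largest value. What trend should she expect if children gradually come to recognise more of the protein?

The score selects one component, although the change of interest is spread among several. Under such a rule, an early leader that can rise no further conceals all growth below its own level.

Suppose the early fragment holds at 14 log units, whether from a biological plateau or assay saturation, while the other four climb from 8 to 11. The maximum reads 14 throughout. She would see a horizontal line and infer no development, despite an eightfold signal increase over most of the protein. A search for switches in the top fragment would find none. If all five rose in parallel, however, the maximum would follow them faithfully.

She must therefore establish which pattern holds. She should correlate fragment pairs across ages within each child, average over pairs and children, and compare the result with proteins near background. Fragment plots and raw intensities then help identify a flat or saturated leader. If one is masking change, she should average all five log signals at every age, including the dominant one. In this example the mean rises from 9.2 to 11.6, recovering four fifths of the three-unit increase.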